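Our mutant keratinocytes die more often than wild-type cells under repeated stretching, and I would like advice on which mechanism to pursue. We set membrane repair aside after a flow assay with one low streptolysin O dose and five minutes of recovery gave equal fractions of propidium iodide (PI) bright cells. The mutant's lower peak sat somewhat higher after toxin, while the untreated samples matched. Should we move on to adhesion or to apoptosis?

The lower peak rose only after toxin, which suggests that many mutant cells remain slightly leaky. Counting just the bright cells classed them as healed, so repair is still a candidate. Settle that before choosing another pathway.

Move your cutoff down to the untreated peak's upper edge, its 99th percentile without dead cells. Compute 100 × (P − P₀)/(100 − P₀) from the percentages beyond it with toxin (P) and without (P₀).

Then deny slow cells the chance to catch up. Prebind 50–300 ng/ml in several steps on ice, warm with calcium for only one minute, chill, and stain for a fixed period. Keep one cutoff across doses, and add a five-minute series to learn whether the leak persists.

If mutants fare worse where wild-type cells largely cope, despite similar permeabilization without calcium, pursue repair. If the curves coincide, turn to your other candidates. This readout has not behaved consistently across laboratories, so confirm either outcome by imaging adherent keratinocytes.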